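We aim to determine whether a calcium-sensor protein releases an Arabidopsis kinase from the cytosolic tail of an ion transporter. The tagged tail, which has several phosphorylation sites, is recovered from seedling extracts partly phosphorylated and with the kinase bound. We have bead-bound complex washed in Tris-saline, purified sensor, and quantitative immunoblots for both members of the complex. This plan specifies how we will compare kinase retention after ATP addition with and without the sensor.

**Primary comparison.** We will compare ATP alone with ATP plus sensor on beads preloaded with ADP and Mg²⁺. Our washes may have removed the ADP left by phosphate transfer. If the sensor controls its departure, ATP would bypass that step in emptied kinase, and we could wrongly reject the sensor.

**Preparation.** Beads will be equilibrated in 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl₂. Half will receive 10 µM ADP, and half will receive no nucleotide. A pilot will lengthen loading until ATP-only release no longer decreases. No nucleotide-free wash will follow. Because the nucleotides compete, we will titrate the ADP-to-ATP ratio and then use one ratio throughout the loaded arm.

**Reactions.** Both arms will receive buffer, 100 µM ATP, sensor, or ATP plus sensor, with calcium matched across tubes. Parallel AMP-PNP reactions will test whether nucleotide binding is sufficient. We will begin with sampling from zero to 15 minutes at 16 °C and keep conditions uniform, since temperature and duration can alter the apparent requirements.

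**Estimation.** Kinase signal will be expressed relative to bead-bound tail and then to time zero. We will fit F(t) = P + (1 − P)exp(−kt) for the release rate constant k and resistant fraction P. For flat curves, we will report final retention. A rapid fall and plateau in unloaded beads will be read provisionally as an empty fraction of about 1 − P.

**Decision rules.** If loading reduces ATP-only release and the sensor restores it only with ATP, we will conclude that the sensor promotes ATP-dependent disassembly of the ADP-loaded complex. Unloaded beads alone will not justify calling it unnecessary. If loading makes no difference, ADP departure may not be rate-limiting, and we will investigate missing partners, membranes and phosphatases.

**Limits.** This approach rests on limited, indirect evidence from one animal complex. Any claim that the sensor accelerates exchange will await direct measurement of ADP dissociation.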